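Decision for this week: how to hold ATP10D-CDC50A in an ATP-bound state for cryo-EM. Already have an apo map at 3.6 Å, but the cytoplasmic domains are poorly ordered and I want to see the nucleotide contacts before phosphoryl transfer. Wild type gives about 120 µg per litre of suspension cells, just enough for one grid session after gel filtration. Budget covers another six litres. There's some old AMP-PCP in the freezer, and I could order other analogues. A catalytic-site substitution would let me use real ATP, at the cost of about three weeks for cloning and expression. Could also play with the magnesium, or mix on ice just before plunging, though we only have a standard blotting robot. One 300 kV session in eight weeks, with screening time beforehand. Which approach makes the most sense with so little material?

I'll use wild type with fresh AMP-PCP and magnesium. It has captured the E1-ATP state in other P4-ATPases, needs no cloning, and can be added just before freezing. New analogue costs little compared with the protein, so the old stock isn't worth the risk.

I'll grow three litres now, which should give about 360 µg, and reserve the other three. After gel filtration, I'll concentrate to whatever worked for apo, add 2 mM neutralised AMP-PCP with 5 mM MgCl2, and incubate for 30 to 60 minutes on ice. A 50 mM stock keeps dilution small. At 5 mg/mL, each 3 µL grid costs 15 µg, so I'll reuse the apo blotting conditions.

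A third of the prep will get ADP and aluminium fluoride, using 2 mM ADP, 1 mM AlCl3, 5 mM NaF and 5 mM MgCl2. This mimics phosphoryl transfer itself, so I'd report it as E1P-ADP-like, but it often holds the cytoplasmic domains more tightly and shows most of the same contacts.

By week three, I want a small screening dataset from each, looking for better ordered N and P domains in the 2D classes. I'll also recheck the apo map now, because some flippases purify in a phosphorylated, autoinhibited E2P state that AMP-PCP may not shift. If AMP-PCP looks good, it gets most of the 300 kV session, using the screened grids and focused classification on the cytoplasmic domains.

The phosphorylation-site D-to-N mutant becomes worthwhile if AMP-PCP binds poorly or real ATP proves essential, though it may express worse and alters the site I want to see. I'll clone it now and test it at small scale, then assign the remaining litres by week four. The DGET E-to-Q mutant wouldn't help, since it still phosphorylates.

I'll skip magnesium withdrawal, which disturbs the phosphate contacts, and mixing with ATP on ice, since phosphorylation will probably outrun a standard blotting robot.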